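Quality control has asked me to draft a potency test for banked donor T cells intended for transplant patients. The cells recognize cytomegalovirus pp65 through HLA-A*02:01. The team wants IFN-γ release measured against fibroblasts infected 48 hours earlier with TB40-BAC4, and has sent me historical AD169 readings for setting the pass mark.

Those readings could make me reject good batches. AD169 probably outruns US11 through sheer pp65 abundance. TB40-BAC4 can go unrecognized when T cells arrive at 48 hours, even though US2, US3 and US6 are absent and targets are primed with IFN-γ. Before setting any limit, I will compare neat supernatants with uninfected and peptide-loaded controls, changing timing, dose and effectors in turn. Other formats, including continuous co-culture with engineered cells, can yield pp65 responses, and experience varies between labs, so our own pilot must decide.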